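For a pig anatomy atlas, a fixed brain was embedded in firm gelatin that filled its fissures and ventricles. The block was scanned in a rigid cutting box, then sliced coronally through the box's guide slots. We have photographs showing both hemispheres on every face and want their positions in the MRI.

A photographed face is the knife's path plus any tissue movement since scanning. When loose hemispheres slide or separate, that movement adds a midline step, calling for two masked registrations and a blend.

Here, gelatin and the box held both halves in place throughout scanning and cutting. The relative movement therefore vanishes, leaving one smooth surface.

Fit both sides together as usual, starting with rigid and affine alignment. Accommodate blade curvature by optimizing sparse in-plane and depth displacements jointly. Then confirm that gray-white contours agree on both sides and medially.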